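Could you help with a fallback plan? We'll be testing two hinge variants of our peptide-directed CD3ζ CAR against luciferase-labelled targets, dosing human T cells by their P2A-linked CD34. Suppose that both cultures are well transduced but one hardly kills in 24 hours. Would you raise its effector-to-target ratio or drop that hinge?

Both options trust a label to vouch for a capability. Labels can persist when a more demanding requirement goes unmet, just as stem-cell-derived pancreatic progenitors can display the right identity markers yet yield few insulin-producing cells. Your CD34 count could similarly exaggerate the number of receptor-bearing cells, costing you a usable hinge.

For reasons not yet understood, CAR protein can be nearly missing from just one variant while its linked marker stains well. Since peptide binders are troublesome to stain, blot both cultures for CD3ζ's cytoplasmic tail before setting doses. A normal 16 kDa endogenous band with little CAR above it means failed expression, which a higher ratio won't correct. Sequence that plasmid, remove the marker cassette and, if expression and killing recover, compare both variants without it.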